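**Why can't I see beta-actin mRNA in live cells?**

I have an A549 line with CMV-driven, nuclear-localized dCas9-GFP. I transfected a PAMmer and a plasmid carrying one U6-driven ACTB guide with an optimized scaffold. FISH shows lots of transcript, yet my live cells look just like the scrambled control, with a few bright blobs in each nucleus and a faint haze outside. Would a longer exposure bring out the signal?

**Best answer:** A longer exposure will brighten the haze too. Those blobs are probably nucleoli holding unloaded dCas9, and the haze is probably surplus protein leaking out. You most likely need more guide per dCas9, which an optimized scaffold doesn't guarantee.

Repeat your entire cassette (U6 promoter, same spacer, scaffold and terminator) six times on one plasmid, and add an mCherry marker. Use Gibson assembly with unique linkers, grow it in a recombination-deficient strain, and confirm that all six copies survive.

Your CMV line can work with that, although Tet-On dCas9 gives less background. If you switch, start near 1 µg/mL doxycycline, 12 hours before transfection, and adjust until guide-free cells show only nuclei. Keep the PAMmer and image about a day after delivery.

Six isn't a proven optimum, and the evidence comes mostly from abundant transcripts in U2OS, so try one and three copies too. Nucleoli should fade and cytoplasm should brighten as copies increase. Compare with scrambled plasmids of equal copy number, then check overlap with single-molecule FISH.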